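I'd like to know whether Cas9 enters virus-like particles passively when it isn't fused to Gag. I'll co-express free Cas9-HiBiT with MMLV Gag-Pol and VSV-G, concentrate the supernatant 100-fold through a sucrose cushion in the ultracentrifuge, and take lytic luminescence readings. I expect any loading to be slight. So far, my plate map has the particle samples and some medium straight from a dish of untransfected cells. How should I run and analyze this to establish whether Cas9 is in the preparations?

Your readings will come from lysing the concentrated material and letting LgBiT pair with any HiBiT released, which produces light. On top of that comes a signal that concentrated MMLV/VSV-G preparations give even when nothing in them is tagged. Unconcentrated medium from untransfected cells lacks it, so your current map would count it as Cas9.

Its origin is unknown. Peptides in Gag-Pol or VSV-G might weakly complement LgBiT, or vesicles and other culture material that pellet with the particles might be responsible. You don't need to settle this. You do need to measure it, because a background worth about 1% of a tagged VSV-G reading could account for everything you see from passive loading.

Add a second transfection that differs only in using Cas9 without HiBiT. Carry it through the same cushion, the same spin and the same resuspension volume. Make three independent preparations per arm, so that you can see how much the background varies between preparations.

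Pipette equal volumes from both arms next to buffer wells. Read them at full strength, at one in ten and at one in a hundred, and cover whichever dilution you intend to report. Compare the arms directly at each dilution. A p30 ELISA is useful if you suspect that one arm made more particles, but don't use it to scale the untagged value, because proportionality hasn't been established.

Then let the untagged arm decide the analysis. If it is near buffer or a negligible part of the tagged reading, go ahead. If it is a large part, treat those three preparations as your baseline. State that Cas9 is present only if the tagged arm is clearly above their spread and a Cas9 immunoblot supports it. If not, your result is that Cas9 was not detected above the untagged background.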